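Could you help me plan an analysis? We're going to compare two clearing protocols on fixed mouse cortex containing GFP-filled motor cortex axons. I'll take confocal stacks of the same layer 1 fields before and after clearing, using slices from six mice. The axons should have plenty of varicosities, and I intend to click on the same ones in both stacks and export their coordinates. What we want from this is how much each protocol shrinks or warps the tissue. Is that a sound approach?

Yes, it is. Varicosities mislead when they are counted as synapses, because some have no synapse and some synapses fall between them. That mismatch varies across labs and needs checking by anyone estimating connectivity. You are using them as position markers, and a swelling full of mitochondria marks a position as well as a bouton does. Ordinary landmark registration is all you need.

1. Assign slices from every mouse to both protocols, so that you can compare treatments within animals.
2. Acquire the first stacks, and save an overview showing vessels and slice edges to help you return to each field.
3. Clear the slices and image them again in the same orientation. Use the correct voxel dimensions for each medium, including the usual axial scaling for refractive index.
4. Pick a few dozen varicosities per field, spread through its width and depth. Identify each in both stacks from nearby branches, bends and the spacing of its neighbours, then record its centre in micrometres.
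5. Fit an affine transform by least squares, y = Ax + b, where x is a landmark's position before clearing and y is its position afterwards.
6. Take the determinant of A as the ratio of final to initial volume. Percentage volume loss is 100 × (1 − det A). The singular values of A give the scale factors along the principal directions, showing whether shrinkage is equal in all of them.
7. Calculate the distance between each landmark's fitted and observed positions. The root mean square of those distances summarises local warping together with clicking error, and a map of the residual vectors shows where distortion is concentrated.
8. Average the fields for each mouse and protocol, and plot the six paired differences in volume change and residual distance.

Choose the protocol that keeps the scale factors closest to 1 and leaves the smallest residuals.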